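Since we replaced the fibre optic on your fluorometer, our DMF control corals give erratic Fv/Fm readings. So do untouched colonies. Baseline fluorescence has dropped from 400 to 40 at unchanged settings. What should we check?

Check that the new fibre is fully seated at the instrument end. A tenfold signal loss, with untouched colonies also erratic, points to poor light transmission rather than DMF, and at 40 the noise makes Fv/Fm unreliable.

Reseat it, clean both ends, and check for protective film and a changed tip distance, usually 5 to 10 mm. If the signal stays low, confirm the part matches, then shine a torch through it to look for dark patches from broken strands. Comparing another fibre on the same target will separate a faulty fibre from an instrument needing service.

Once fixed, redo the zero in seawater and check that dark-adapted healthy colonies give a baseline of 300 to 500. Don't just raise the gain, and repeat any readings taken since the swap.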